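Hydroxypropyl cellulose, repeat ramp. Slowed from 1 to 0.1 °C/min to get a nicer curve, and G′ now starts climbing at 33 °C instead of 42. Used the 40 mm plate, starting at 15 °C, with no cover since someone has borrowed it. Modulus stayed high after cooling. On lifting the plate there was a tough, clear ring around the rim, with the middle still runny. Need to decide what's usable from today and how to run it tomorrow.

Your sample almost certainly dried at the edge. Reaching 33 °C took three hours uncovered, and the rim dominates the torque. The tough ring and lack of recovery both fit, whereas HPC's thermal transition is cloudy and largely reversible.

Don't use today's slow ramp or cooling data, since drying probably began before the upturn. The earlier 42 °C is plausible for HPC, but provisional if that run was also uncovered.

For tomorrow:

1. Load fresh solution, trim it, and immediately coat the whole edge with light mineral oil. Add the cover if you can retrieve it.
2. Equilibrate for ten minutes at 25 °C, unless you need the colder data, keeping your previous gap, strain and frequency.
3. Hold at 30 °C for 20 to 30 minutes. Flat G′ suggests the seal is working.
4. Ramp at 0.5 °C/min to about 55 °C, then cool. G′ should return near its starting value, perhaps with some lag, and there should be no ring.

If you need 0.1 °C/min, use it only from 35 to 50 °C. An onset slightly below 42 °C would be reasonable at slower rates. If oil creeps into the gap, use 1 °C/min under an improvised cover lined with wet tissue, clear of the shaft. A cloud point in a sealed vial makes a useful independent check.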